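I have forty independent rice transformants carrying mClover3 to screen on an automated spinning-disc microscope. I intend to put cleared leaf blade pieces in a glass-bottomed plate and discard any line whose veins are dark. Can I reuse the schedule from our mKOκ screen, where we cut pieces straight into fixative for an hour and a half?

That schedule could make you discard good lines, because underfixed mClover3 fades in ClearSee. Scrape each wet adaxial surface two or three times, then fix for three hours under vacuum in fresh 4% formaldehyde with 0.1% Silwet L-77. Cycle the vacuum five times initially, then every quarter hour. Both changes matter.

Survival varies by protein: 1.5 hours suits mKOκ, mTurquoise2 and tdTomato, while neither scraping nor overnight fixation adequately saves mNeonGreen. The evidence is thin, so first compare live and cleared pieces of a known positive leaf at matched settings and depth.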